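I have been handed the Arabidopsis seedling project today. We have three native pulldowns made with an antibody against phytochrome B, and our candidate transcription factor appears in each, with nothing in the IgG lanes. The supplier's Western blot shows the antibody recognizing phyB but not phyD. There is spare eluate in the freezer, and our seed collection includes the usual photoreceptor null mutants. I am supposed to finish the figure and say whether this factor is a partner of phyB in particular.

My first instinct is to blot for phyB and trust the IgG lane. But that lane would stay clean if the antibody also caught folded phyD, which a denaturing Western cannot exclude. I will probe input, IgG and IP for the factor and each phytochrome with selective antibodies, even if phyD looks absent from the input. Above all, I will repeat the pulldown in phyB-null seedlings. If phyD and the factor vanish from that IP but remain in its input, recovery depends on phyB. If both persist above IgG, I must leave the assignment open.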